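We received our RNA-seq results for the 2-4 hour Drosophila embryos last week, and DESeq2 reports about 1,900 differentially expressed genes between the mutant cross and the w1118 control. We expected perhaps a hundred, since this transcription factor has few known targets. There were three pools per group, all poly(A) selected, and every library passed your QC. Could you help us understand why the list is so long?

The likeliest cause is a staging mismatch. At 2-4 hours, maternal RNAs are disappearing as zygotic transcription rises, so small age differences shift thousands of genes without affecting QC.

1. Check whether maternal and zygotic genes move in opposite directions. If so, recollect hand-staged embryos after clearing retained eggs with a prelay. Exclude unfertilized eggs, which mimic a delay.
2. Genetic background may differ from w1118, especially if the changes are unrelated to stage. Sibling or rescued controls address this.
3. Check whether PCA separates samples by collection or preparation date, and include batch in the model unless it coincides with genotype.

Meanwhile, rerun DESeq2 with lfcThreshold = 1 and prioritize genes with nearby binding sites. That gives a shortlist, although it won't remove staging bias or real indirect effects.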